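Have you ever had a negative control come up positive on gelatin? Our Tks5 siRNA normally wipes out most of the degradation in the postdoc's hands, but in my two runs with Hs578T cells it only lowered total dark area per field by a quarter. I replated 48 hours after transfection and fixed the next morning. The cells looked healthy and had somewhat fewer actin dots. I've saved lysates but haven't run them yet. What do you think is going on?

Incomplete knockdown is my best bet, especially as some actin dots remain. In order, I'd check:

1. Knockdown efficiency. Blot your lysates for Tks5 against control siRNA, ideally beside the postdoc's sample, looking for at least 80% loss. If it's weak, transfect alongside the postdoc with a fresh siRNA aliquot and matched cell density.
2. Timing. Residual protein can make holes early on, and those persist. Try replating at 72 hours and fixing after 6 to 8 hours, provided the controls degrade enough.
3. Measurement. Area per field depends on cell number and coating flaws, so divide your existing measurements by nuclei counted and check the threshold. If the postdoc scores only beneath cells, measure inside and outside your cell outlines separately. Released proteases can make distant holes, which might respond less to Tks5 loss and dilute your effect.

If knockdown is strong and dark areas persist, include 25 µM GM6001. Anything remaining suggests coating defects or cells pulling up the gelatin.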